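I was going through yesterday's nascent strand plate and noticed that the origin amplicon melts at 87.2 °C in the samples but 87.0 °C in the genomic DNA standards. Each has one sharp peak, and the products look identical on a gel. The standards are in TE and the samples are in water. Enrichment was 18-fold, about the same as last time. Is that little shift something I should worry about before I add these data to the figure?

No, go ahead and add the data. A 0.2 °C shift is within ordinary well-to-well variation, and small differences in salt and buffer between TE and water can also move a melting peak that much. One sharp peak, matching bands and your usual enrichment all point to the same product.

A second peak, a shoulder or a shift of about a degree or more would deserve a closer look, but this plate doesn't need repeating. Next time, you can dilute both standards and samples in 10 mM Tris at pH 8 with 0.1 mM EDTA, which keeps the reactions matched and stores dilute DNA better than water.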